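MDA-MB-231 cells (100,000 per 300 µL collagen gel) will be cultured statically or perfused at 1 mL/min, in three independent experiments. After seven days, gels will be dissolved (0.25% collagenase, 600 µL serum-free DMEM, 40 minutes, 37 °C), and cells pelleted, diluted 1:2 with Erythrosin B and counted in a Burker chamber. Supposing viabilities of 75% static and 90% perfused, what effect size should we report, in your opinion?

The step I would examine first is the digestion, since Erythrosin B reports membrane integrity at counting, after the cells have been through collagenase and a spin. However, 0.25% collagenase for 40 minutes at 37 °C is an ordinary recovery treatment, and MDA-MB-231 cells tolerate both that and a short spell without serum well. Your perfused result also limits the damage: with 90% still excluding dye, processing can hardly be killing more than a tenth of those cells. An equal proportional loss in both arms would barely alter the gap. To create it entirely, digestion would have to kill about one in six otherwise healthy static cells beyond any loss in the perfused arm. Static cells might be somewhat more fragile, but such selective killing under the same mild treatment is unlikely.

The other consideration is that cells which died early may have disintegrated, and fragments may be washed away or fail to pellet. Could perfusion simply be clearing its dead? It would need to remove about two thirds of them to turn 75% into 90%. Intact dead cells are largely trapped in the collagen, so I would not expect that, and better oxygen and nutrient supply is the more natural explanation. It does mean that your endpoint is viability among recovered cells, which is different from cumulative death over the week.

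I would report a 15 percentage point increase in day-seven viability with perfusion, from 75% to 90%, measured by dye exclusion after gel digestion. Give the three experiment-level differences and the 95% confidence interval calculated from them, since the means alone cannot supply an interval or a standardised effect size. If a relative measure is useful, viability is 1.2 times as high, or the nonviable fraction falls from 25% to 10%, but I would lead with the 15 points.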